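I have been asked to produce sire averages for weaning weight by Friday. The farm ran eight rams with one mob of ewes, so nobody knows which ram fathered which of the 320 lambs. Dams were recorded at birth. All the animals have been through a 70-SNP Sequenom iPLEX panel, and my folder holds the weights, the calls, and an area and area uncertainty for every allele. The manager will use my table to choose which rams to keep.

A misassigned lamb credits its weight to the wrong ram, so I need sound genotype probabilities first. Raw area ratios would smear homozygotes toward heterozygotes, because an allele the lamb lacks often still registers some area.

I will therefore take each uncertainty off its area before forming any proportion, calling the adjusted A and B values x and y. That should pull homozygotes together and leave heterozygotes nearly still. Totals under about 3 become missing, remaining negatives become zero, and p = atan2(y, x)/(π/2), in radians. Better parentage from this is unproven, and I should at least confirm tighter clusters by plotting before and after.

Called animals give me each genotype's mean and standard deviation per SNP. Normalising the three normal densities at p gives probabilities for assigning sires. I cannot assume homozygotes centre on 0 and 1, so any later pools would also need all three means as anchors.

Tight clusters let one conflicting SNP overturn a sire. I will repeat the assignment with a 1% genotype error rate and flag rams whose averages shift.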